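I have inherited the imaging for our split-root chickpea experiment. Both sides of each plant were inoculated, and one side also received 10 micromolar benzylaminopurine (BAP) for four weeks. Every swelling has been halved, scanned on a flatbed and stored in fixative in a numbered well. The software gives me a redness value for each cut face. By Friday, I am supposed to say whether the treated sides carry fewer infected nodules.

Ordinarily I would set a redness threshold and count everything above it, but that could count pseudonodules too. Cytokinin makes chickpea form these without rhizobia, and by this age their centres can be pink. A scanner would faithfully measure that unidentified pigment and inflate my treated sides. Finding peripheral vascular bundles in the images would not rescue me, since both structures can have them.

So I need the stored halves, even the reddest. I will section their centres and stain with 0.05% toluidine blue at pH 4.4. Large central cells with dark purple interiors will earn an infected call. If several sections show just smaller cells, stained at most on their walls, I will enter uninfected. Anything rotten is unscorable.

If time forces me to sample, I will draw wells randomly for each side of each plant and multiply that side's total by its own infected proportion.

I also need uninoculated BAP roots and inoculated solvent roots to set staining time and check colour, even if growing them delays my answer. Error rates under combined BAP and inoculation are unmeasured.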